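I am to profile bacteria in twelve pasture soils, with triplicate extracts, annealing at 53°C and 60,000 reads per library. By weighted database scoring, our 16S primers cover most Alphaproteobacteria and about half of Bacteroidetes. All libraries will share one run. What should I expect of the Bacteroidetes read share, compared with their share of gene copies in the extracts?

Depth is the usual worry, but 60,000 reads is ample for a common phylum. What holds my attention is that I will count a mixture only after copying it. Members copy unequally, and whatever one loses in share, the others gain. Malaria parasites counted in tissue show the same arithmetic: when one species' probe misses some of its targets, the better-detected species takes too much of the total.

Here Bacteroidetes will read low only if they amplify worse than the community average, and the database knows nothing about their competitors in my soils. Permissive annealing or unusual local lineages might even favour them. If I called their share a minimum, I could be presenting an overestimate as an underestimate.

So I cannot predict the direction from coverage, since a poorly covered phylum can come out overrepresented. I will run Bacteroidetes and total-bacteria qPCR on the same extracts, divide read share by qPCR share, and look for ratios above or below one beyond replicate variation. I will also compare the weighted scores with plain mismatch counts, which limited evidence suggests may track sequencing better.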